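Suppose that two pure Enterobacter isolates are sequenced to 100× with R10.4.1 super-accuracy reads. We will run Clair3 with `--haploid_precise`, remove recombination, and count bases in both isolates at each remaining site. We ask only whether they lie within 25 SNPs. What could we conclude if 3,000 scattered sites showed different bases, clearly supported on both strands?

The candidates pass an all-or-nothing filter before anyone examines them, and such filters can remove real but atypical cases. This one discards true SNPs that Clair3 mislabels as heterozygous. When a few differences matter, that can make isolates seem misleadingly close, and a second caller is needed to supply missing sites.

To mislead us here, however, the losses would have to move the pair across the cutoff. Restoring lost sites could only add to the 3,000. Nor can these differences arise from mistaking a missing call for the reference base, since bases were counted in both isolates.

Conclude that the pair lies far outside 25 SNPs, and report that without further calling.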